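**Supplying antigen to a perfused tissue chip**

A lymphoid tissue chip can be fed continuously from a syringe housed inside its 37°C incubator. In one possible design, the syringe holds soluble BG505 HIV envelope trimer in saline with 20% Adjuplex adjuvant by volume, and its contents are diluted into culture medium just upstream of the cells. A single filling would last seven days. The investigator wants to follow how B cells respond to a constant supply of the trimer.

A steady flow does not guarantee a steady antigen, because the syringe is also a week-long incubation. Under these conditions, Adjuplex strips BG505 of detectable apex and receptor-site antibody binding within three days, though saline alone leaves it nearly unchanged for a week. Later cells would meet different material from earlier ones.

Fill the syringe with cross-linked trimer. React 0.5 mg/mL protein with 5 mM glutaraldehyde for five minutes at room temperature, add 50 mM glycine at pH 7.5, deplete open forms on an F105 antibody column, and finish with size exclusion. This gives a week's stability at 37°C in Adjuplex or ISCOMATRIX. The latter adjuvant by itself preserves only around half the binding.

Since the treatment can impair some antibody sites, rehearse without cells, comparing treated and untreated trimer in formulation and saline. Sample at filling and on days 1, 3 and 7 for native gels and biolayer interferometry with PGT145 (apex), VRC01 (receptor site) and F105 (open forms). Express the first two as percentages of each preparation's adjuvant-free starting signal. Connect the chip to the formulation that maintains its band and the sites under study.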